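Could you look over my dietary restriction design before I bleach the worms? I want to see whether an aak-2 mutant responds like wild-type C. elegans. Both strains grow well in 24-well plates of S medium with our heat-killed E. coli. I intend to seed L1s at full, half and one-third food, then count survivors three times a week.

A heat-killed ration that produces healthy adults may be only just enough to do so. Even a twofold cut can leave larvae arrested as dauers, although live bacteria can allow dilution by a few dozenfold. Your reduced wells could therefore yield no adult lifespans. Grow both strains on full food, wash them as young adults, and only then assign the three levels. The threshold is poorly established, so if larval restriction matters, watch each strain on those dilutions for a week first, and keep only levels where nearly all mature.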